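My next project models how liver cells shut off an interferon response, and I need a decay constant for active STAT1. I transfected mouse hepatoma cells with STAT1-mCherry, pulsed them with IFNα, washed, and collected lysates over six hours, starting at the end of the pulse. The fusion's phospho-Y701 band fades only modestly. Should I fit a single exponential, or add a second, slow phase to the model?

Establish the baseline before fitting either. Transient overexpression can keep STAT1 phosphorylated on Y701 with no type I interferon signaling. That would make your induced peak look small and could masquerade as slow shutoff. Evidence for this is sparse, and some cell systems are silent at rest, with no known reason for the discrepancy.

Repeat the time course with pulsed and never-pulsed cultures of both wild-type and IFNAR1-knockout cells, all transfected alike. Don't presume that the knockout will be empty or that a resting band reflects DNA-triggered interferon. Include mCherry-only wells and a few STAT1 plasmid doses. Background caused by mCherry alone that disappears in knockouts suggests secreted interferon, whereas dose-dependent background in knockouts implicates excess STAT1.

For the constant itself, preferably follow endogenous STAT1 in untransfected cells. If you need the fusion, try near-native expression and verify that knockout signal becomes faint. Normalize phospho-Y701 to total STAT1, and confirm that peak pulsed-to-unpulsed induction is well above one only in wild type. Then fit the decay toward the measured unpulsed baseline.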